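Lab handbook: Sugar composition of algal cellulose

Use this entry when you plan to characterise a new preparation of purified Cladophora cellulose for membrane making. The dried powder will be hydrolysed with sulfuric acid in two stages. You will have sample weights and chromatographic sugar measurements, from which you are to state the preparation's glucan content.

Scaling the sugars straight to 100% can make a partly dissolved sample look fully analysed while its glucan is underestimated. Incomplete dissolution is known from one batch of wood-derived microcrystalline cellulose, so algal preparations need their own check.

1. Weigh triplicates of about 5 mg, including Avicel PH-101 because it hydrolyses almost completely.
2. Wet thoroughly with 50 µL of 72% sulfuric acid and swell for one hour at room temperature, mixing occasionally.
3. Carefully add 1.45 mL of water, autoclave for one hour at 121 °C, and centrifuge to reveal residue.
4. Compare 0.90 × hexose mass plus 0.88 × pentose mass with dry mass, since this exposes missing material. Exclude moisture, lignin, extractives and degradation before blaming undissolved cellulose.
5. Keep this procedure if there is no pellet and recovery matches Avicel within scatter.
6. Otherwise, ball-mill and swell for four hours at room temperature. Change both, as their separate effects are unknown.
7. Adopt that treatment if glucose rises without a fall in xylose or mannose, which would signal degradation. Report any remaining deficit.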